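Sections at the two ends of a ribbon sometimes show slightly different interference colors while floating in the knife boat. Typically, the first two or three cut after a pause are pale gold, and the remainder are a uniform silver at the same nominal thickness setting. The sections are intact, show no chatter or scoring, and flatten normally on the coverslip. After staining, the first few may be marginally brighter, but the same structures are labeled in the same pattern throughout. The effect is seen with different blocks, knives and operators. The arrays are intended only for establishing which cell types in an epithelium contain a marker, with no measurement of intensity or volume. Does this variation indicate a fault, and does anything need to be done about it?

No, this is normal, and nothing needs to be done for these arrays.

During a pause, slight thermal drift and mechanical relaxation of the block and microtome make the next few sections a little thicker, until cutting settles into a steady rhythm. Pale gold corresponds to roughly 90 to 100 nm and silver to about 60 to 90 nm. The marginally higher brightness is consistent with that extra thickness and does not affect which cell types are labeled.

The gold sections can be used along with the rest. If a later study requires intensity or volume measurements, cut each ribbon without stopping and exclude the first two or three sections from the analysis.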